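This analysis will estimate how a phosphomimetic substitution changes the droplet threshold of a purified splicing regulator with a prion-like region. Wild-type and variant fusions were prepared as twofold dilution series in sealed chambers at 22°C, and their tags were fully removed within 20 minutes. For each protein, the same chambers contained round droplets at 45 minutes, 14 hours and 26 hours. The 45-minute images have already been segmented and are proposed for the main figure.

The standard analysis scores droplets shortly after digestion, which overestimates a threshold if some chambers have yet to condense. That happens with weakly interacting prion-like constructs, which can stay clear for 10–12 hours after losing their tags. Such constructs require sealed incubation for at least 12 hours and comparison at a shared late time.

Here, neither protein gained a positive chamber between 45 minutes and 26 hours. Both boundaries had settled by the first observation, so we will use the 45-minute images as proposed. Further replicates under these conditions can follow the short schedule.

For each protein, we will report the interval between the highest clear concentration and the lowest containing droplets. The effect of the substitution will be expressed as the range of ratios those intervals allow. If the intervals coincide, we will state that the twofold series resolved no difference.

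The legend will give the buffer, temperature and imaging time. Values will be labeled apparent thresholds, since dilute-phase concentrations were not measured to establish equilibrium.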